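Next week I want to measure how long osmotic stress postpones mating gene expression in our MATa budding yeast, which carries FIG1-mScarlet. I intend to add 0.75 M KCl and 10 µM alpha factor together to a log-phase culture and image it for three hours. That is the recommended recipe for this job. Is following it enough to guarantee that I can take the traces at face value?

I should keep the KCl recipe and still count dead cells before reading any trace. Expect about one cell in twenty to die within two hours, against about a third with 1 M sorbitol and the same pheromone dose. That is a large improvement, but some death remains, and my strain and longer run may give different numbers.

I won't adjust the ingredients yet. The two recipes differ in osmotic strength as well as chemistry, and the cause of the difference is unresolved, so I can't assume that any salt at any dose would do.

I'll stain samples with 0.01% (w/v) methylene blue before treatment, at two hours and at three, scoring blue cells as dead. Staining the imaged field after the last frame will tell me which traces to exclude. Discarding flat traces instead would throw out living, delayed cells, exactly the ones I care about.

My reporter is red, and death can create a spurious red signal. I'll therefore image the unstained, reporter-free parent under the same treatment, and treat any new red there as an artifact. Both checks go into the first run.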